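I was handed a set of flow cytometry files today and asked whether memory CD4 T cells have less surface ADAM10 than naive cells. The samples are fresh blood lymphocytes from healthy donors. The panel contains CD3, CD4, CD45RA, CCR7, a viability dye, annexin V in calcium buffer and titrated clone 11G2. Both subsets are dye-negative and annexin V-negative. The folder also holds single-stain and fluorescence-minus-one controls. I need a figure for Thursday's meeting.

My first question is whether weaker 11G2 staining would mean less protein in these cells. I would doubt it if I were comparing apoptotic T cells with live ones. There the signal can all but disappear while ADAM10-dependent shedding climbs, probably because phosphatidylserine on the outside of the cell brings the epitope too near the membrane. I would also want to check activated cells that had exposed that lipid.

However, neither of my subsets binds annexin V. There is no difference in phosphatidylserine exposure to worry about, so I can read 11G2 in the normal way. I have no reason to request sorting, surface biotinylation or another clone.

I will start by checking compensation with the single stains and making sure acquisition was stable. Next I will gate lymphocytes, singlets, viable cells and CD3-positive, CD4-positive cells. I will define naive cells as positive for both CD45RA and CCR7, and use the CD45RA-negative cells as my memory population, applying the same logic to every donor.

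For each subset, I will take the median 11G2 fluorescence and subtract that subset's own fluorescence-minus-one median, since their backgrounds may differ. Then I will calculate each donor's ratio as (memory signal − memory background) / (naive signal − naive background). Both subsets were in the same tube, so they shared the same staining conditions. I will also look over the histograms in case a median hides two peaks.

The figure will show paired values joined by donor. I will summarize the log ratios with a mean and confidence interval and convert these back to ratios, counting donors as the replicates. If the ratio is convincingly below one, I will report lower surface ADAM10 on memory cells, naming the clone in the methods as usual.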